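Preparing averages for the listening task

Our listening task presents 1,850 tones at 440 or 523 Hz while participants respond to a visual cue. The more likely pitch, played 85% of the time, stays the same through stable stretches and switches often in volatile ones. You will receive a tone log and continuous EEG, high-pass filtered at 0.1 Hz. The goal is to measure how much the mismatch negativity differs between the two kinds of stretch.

1. Label pitch changes after at least two identical tones as deviants throughout. Requiring the conventional five discards about half of these.
2. Use every run's third tone as the standard, so that minimum histories match.
3. Count trials per tone type and stretch. With our gentle filter, 50–60 can show a clear mismatch yet miss its smaller, noisier change between stretches.
4. Prespecify two as primary, and compare effect sizes and confidence intervals with five. Two improves precision, but the evidence is limited and does not show that it is optimal.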